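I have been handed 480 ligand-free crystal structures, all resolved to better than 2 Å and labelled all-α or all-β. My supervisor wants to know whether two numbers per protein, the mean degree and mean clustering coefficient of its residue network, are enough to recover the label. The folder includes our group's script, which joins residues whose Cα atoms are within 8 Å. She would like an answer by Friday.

Before running anything, I should think about what makes a triangle. At 8 Å, helices and sheets both make plenty, so I expect overlap. I would be tempted to blame the averages for ignoring sequence separation, yet I would have tested only one definition of a link. Near 5.5 Å, helices keep their triangles while sheets have few.

So my first job is to vary the cutoff. I will cover 5.0 to 8.5 Å, with 0.1 Å steps below 6 Å, keeping chain neighbours. I need small steps because by 5.0 Å little except backbone remains.

For each network I will compute k = 2E/N from its E links and N residues. For C, I will average 2t/[d(d−1)], where a residue has d neighbours with t links among them. Then I will fit a logistic regression on both at every cutoff, choose using training proteins alone, and score each class on families I have set aside.

Friday's answer must include how wide the working range is. Any overlap I report applies only to the distances I tried.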